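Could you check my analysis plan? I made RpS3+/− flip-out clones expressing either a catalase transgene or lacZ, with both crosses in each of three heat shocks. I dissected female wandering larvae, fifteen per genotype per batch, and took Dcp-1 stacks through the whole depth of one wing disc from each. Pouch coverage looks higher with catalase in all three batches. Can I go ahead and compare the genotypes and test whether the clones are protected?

Minute clones cover substantially less of the wing pouch in males than in females, without a detectable difference in border apoptosis. That gap, which persists with autosomal FLP and is absent from neutral clones, can imitate rescue when groups contain different proportions of each sex. Your larvae were all female, so it cannot explain your result. Go ahead with the ordinary comparison.

First, divide loser area by pouch area for each disc. Fit coverage against genotype with batch as a blocking factor, and report the difference with its confidence interval. Your lacZ controls already share each heat shock, so no extra dissections are needed.

Then use your existing stacks, including the basal sections, to calculate the Dcp-1-positive fraction of loser cells within about 8 µm of winners. Do the same for clone centres, and compare genotypes as before.

If coverage rises and border death falls, you have good support for protection from competition. If coverage rises while border death is unchanged, improved growth is the likelier reading. State in the legend that the discs were female.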